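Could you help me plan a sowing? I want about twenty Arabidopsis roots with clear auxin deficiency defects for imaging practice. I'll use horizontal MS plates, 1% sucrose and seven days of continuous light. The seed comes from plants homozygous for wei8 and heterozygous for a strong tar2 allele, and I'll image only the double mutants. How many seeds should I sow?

Relying on one comfortable growth condition can be risky, because a partly weakened pathway may cope until more is asked of it. The wei8 single mutant looks nearly normal on plates like yours, and shows disturbed gravitropism and degenerating meristems when grown vertically for three dark days and four light ones.

That concealment needs enough remaining auxin production to sustain the root. Your seedlings also lose TAR2, the main backup enzyme, and their defects are plain under ordinary conditions. Keep your horizontal plates and lighting. A quarter of the seeds should be double mutants, so sow about 120 to get roughly thirty, leaving room for poor germination and damaged mounts.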